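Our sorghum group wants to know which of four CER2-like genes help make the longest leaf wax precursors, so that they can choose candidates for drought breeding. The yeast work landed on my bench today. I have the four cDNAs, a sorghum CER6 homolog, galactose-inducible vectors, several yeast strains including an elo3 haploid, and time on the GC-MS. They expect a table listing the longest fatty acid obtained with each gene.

The costly error would be dropping a useful gene because my culture conditions hid its activity. With maize proteins, 48 hours of GAL1 induction can yield more of the same fatty acids from a pair that is capable of adding two further carbons. Sorghum is a close relative, though I cannot assume its proteins behave identically.

I will therefore start with high-copy GPD constructs, selective glucose, and 72 hours at 30°C. I need to keep promoter, sugar and time as a package because their separate contributions are unknown. My host will be a wild-type diploid. The elo3 haploid promises a tidy background, but such strains can fail to show extension even when the genes are expressed.

Each pairing needs empty-vector, synthase-only and accessory-only cultures, plus dilute standards showing that I can see 30:0 and longer acids. Amount and length get separate columns, and only a longer product missing from all controls earns the label "extends."

I will repeat in a second diploid and try the negatives under GAL1 too. Remaining negatives will read "no extension under these conditions," pending evidence from plants.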